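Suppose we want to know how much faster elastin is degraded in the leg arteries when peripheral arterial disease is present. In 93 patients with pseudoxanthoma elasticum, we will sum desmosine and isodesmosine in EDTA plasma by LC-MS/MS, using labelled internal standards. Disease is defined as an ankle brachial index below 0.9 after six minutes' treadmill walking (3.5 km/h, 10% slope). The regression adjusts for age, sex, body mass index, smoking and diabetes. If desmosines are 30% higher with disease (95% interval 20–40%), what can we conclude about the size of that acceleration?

The measurement itself is reasonably secure. EDTA chelates calcium and inhibits metalloproteinases, but the insoluble elastin stays in the patient, and desmosine crosslinks are stable through storage and any acid hydrolysis. Labelled standards added early correct for losses on tubes and extraction columns and for ion suppression. The treadmill also provokes ischaemia in affected legs, so blood should be drawn beforehand. None of these steps is likely to manufacture a 30% difference in resting samples.

The harder step runs from plasma concentration to local degradation rate. Plasma pools fragments from the aorta, other arteries, lungs and skin. Lung disease could contribute, but it would have to be substantially commoner in the affected group after adjustment for smoking, and it is not a prominent feature of pseudoxanthoma elasticum. It is unlikely to explain the association. Renal clearance deserves more attention, since filtration is missing from the model and often falls with arterial disease. For a renally cleared marker, roughly 23% lower clearance would produce the entire difference, and a smaller deficit could explain part.

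Even with identical lungs and kidneys, background release dilutes the leg signal. If leg arteries normally supply a fraction f of plasma desmosines and nothing else changes, their release rises by a factor of 1 + 0.30/f. Purely illustrative shares of 30%, 10% and 3% give twofold, fourfold and elevenfold increases. The share is unknown and probably small. Conversely, a low ankle brachial index may mark more extensive disease throughout the arterial tree, so much of the excess could arise outside the legs.

The supported conclusion is that circulating desmosines are 20–40% higher with disease, consistent with greater systemic elastin breakdown, subject to adjustment for kidney function. The acceleration in leg arteries cannot be sized from this, and 30% is neither an estimate nor a secure lower bound. That would require local evidence, such as arterial tissue turnover measurements or arteriovenous differences combined with blood flow.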